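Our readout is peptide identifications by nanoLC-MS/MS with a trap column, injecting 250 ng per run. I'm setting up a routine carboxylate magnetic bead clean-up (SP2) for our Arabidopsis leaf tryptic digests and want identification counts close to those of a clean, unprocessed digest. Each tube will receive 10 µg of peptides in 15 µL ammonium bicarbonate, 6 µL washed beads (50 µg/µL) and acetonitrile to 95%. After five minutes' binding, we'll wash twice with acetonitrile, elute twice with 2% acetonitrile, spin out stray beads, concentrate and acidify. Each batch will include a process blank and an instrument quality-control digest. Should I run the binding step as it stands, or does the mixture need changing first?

The binding step depends on having enough acetonitrile to drive peptides onto the beads and enough bead surface to hold them. The sample and bead suspension total 21 µL, so reaching 95% takes about 400 µL of acetonitrile and gives roughly 420 µL overall. That solvent fraction is appropriate for peptides, which need more organic solvent for capture than intact proteins do.

The beads amount to 300 µg, or 30 µg per microgram of peptide, which is a generous ratio. The large solvent addition could leave them too dilute, but they remain at about 0.7 µg/µL. At that density, micron-scale particles are only around ten micrometres apart, a distance peptides diffuse in under a second, so five minutes allows ample contact.

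The ammonium bicarbonate deserves a closer look, since mildly alkaline conditions leave the carboxylates charged and might repel acidic peptides. At 95% acetonitrile, however, retention is driven largely by polar interactions and poor solubility, and the buffer has been diluted 28-fold. Acidifying first would alter the charge on both beads and peptides without a clear gain in capture. Residual bicarbonate is volatile, and the trap column washes away remaining salt.

Leaf material raises the question of contaminants. Chlorophyll and most lipids favour the organic supernatant and washes. Some polar metabolites may follow the peptides, but they would also be present without this clean-up, and weakening the binding conditions to exclude them would sacrifice peptides too.

Some selective peptide loss is still to be expected, so the remaining issue is whether enough survives for the readout. Even 50% recovery would supply twenty 250 ng injections, and identification counts fall much less than proportionally with modest reductions in load. The two aqueous elutions favour recovery, the spin protects the column, and concentration removes acetonitrile that could impair trapping.

Counts close to those of a clean digest are therefore a reasonable expectation, and I find no reason to alter the mixture. Run the binding step as it stands.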